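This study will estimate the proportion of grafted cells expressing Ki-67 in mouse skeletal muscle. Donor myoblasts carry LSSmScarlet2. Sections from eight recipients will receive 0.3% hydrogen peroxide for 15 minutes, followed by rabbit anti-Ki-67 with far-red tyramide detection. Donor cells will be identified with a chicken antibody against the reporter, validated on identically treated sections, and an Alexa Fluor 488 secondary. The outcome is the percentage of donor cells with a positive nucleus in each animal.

Staining and scoring will proceed as specified. A peroxide block, even at 0.3%, can abolish the native fluorescence of LSSmScarlet2, which would invalidate counts that depended on the protein's own light. Here, donor identity comes from an antibody already shown to recognise the reporter after this treatment, so quenching cannot remove cells from the denominator. We will retain the block, outline donor cells in the Alexa Fluor 488 channel, and score their nuclei for Ki-67. For each recipient, we will divide double-positive cells by all donor cells and multiply by 100.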